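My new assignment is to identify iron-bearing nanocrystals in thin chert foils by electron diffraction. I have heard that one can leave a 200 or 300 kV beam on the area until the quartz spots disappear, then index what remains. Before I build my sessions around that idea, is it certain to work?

Yes, electron beams can amorphize quartz, and amorphous silica gives only diffuse background. And yes, indexing my first pattern risks mistaking quartz or double-diffraction spots for the inclusion's.

Success in my rock is less certain. The report of greenalite and siderite still diffracting covers a minimum of one chert, in foils around 120 nm thick. They may tolerate the beam better, but that is conjecture. Nor do I know that this beats low-dose diffraction.

One clean pattern would settle nothing, since that grain might have no quartz over or under it. I need a sacrificial grain that initially shows quartz plus known spacings, including both 7.2 Å and roughly 23 Å for greenalite. I will time its patterns at steady tilt and flux, stepping the flux up between runs if required. Persistent quartz, altered or new spacings, or mineral reflections that retilting cannot recover would rule the method out.

I will take quartz and valence data first, run this test, and adopt the dose if it passes, supporting greenalite assignments with X-ray spectra from grains spanning 70 nm foils.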